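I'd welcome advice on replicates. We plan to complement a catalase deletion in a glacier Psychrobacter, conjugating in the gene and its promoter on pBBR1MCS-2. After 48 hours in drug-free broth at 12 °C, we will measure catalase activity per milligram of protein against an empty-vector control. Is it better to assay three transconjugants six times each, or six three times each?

Both designs presume that this host will keep a replicon taken from another genus. Cells can receive a plasmid that they are unable to duplicate, and then no resistant lineage develops. For you, that would wipe out the complemented and control groups together.

pBBR1MCS-2 can behave this way in Psychrobacter, for all its wide host range. The cause is probably failed replication, as a replication module from a native plasmid can cure it. It does work in at least one strain, and results aren't consistent between labs, so find out about your mutant before cloning.

Begin with an empty native-replicon shuttle such as pPS-BR. Transfer it, reisolate it intact, and count how many colonies retain resistance after 48 drug-free hours. If it holds, insert the catalase gene and assay six independent transconjugants per group, averaging the three readings from each.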